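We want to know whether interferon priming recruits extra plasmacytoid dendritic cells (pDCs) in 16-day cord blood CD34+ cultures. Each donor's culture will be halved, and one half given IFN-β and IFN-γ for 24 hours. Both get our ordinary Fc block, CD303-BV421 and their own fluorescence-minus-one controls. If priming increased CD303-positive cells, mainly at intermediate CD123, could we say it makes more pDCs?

Donor variation would be most people's objection, but your paired design answers it. Consider instead that positivity is defined by adding a whole molecule or withholding it. That contrast bundles the molecule's particular action with whatever any similar molecule would do. Fly researchers meet this when a protein overproduced in clock cells alters day and night activity, only for unrelated proteins to alter it too, possibly by straining the cells.

For you, the generic effect is antibody capture, which an omitted antibody cannot show. CD123-intermediate cells can acquire most of their CD303 signal this way, probably through the Fc receptor CD64. Because IFN-γ induces CD64, priming might simply make cells stickier, and you would report differentiation.

So that result would not suffice. The false staining can withstand a conventional Fc block, whereas human IgG together with a commercial blocker nearly eliminates it and spares CD123-high cells. In both halves, compare your block with IgG plus TruStain FcX, initially 2.5 µL each in 50 µL, titrating the IgG. Allow 15 minutes at room temperature and stain without washing. An increase that disappears is no evidence of extra pDCs. Since activation can lower CD123 on real pDCs, sort any intermediate cells that stay positive and check CLEC4C, the CD303 transcript, before classifying them.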